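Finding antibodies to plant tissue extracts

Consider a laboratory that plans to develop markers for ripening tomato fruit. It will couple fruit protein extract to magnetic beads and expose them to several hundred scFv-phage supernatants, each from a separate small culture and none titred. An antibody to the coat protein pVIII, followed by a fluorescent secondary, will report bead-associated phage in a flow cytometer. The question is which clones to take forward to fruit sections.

Small cultures differ widely in phage yield, so a useful screen needs a background that changes little with titre. Clearing away free phage before staining seems the obvious precaution. Yet on 300 nm beads bearing atherosclerotic rabbit aorta extract, a spin at that stage increases background between 10^9 and 10^10 pfu/mL, even for phage displaying no scFv. Productive clones can thus be mistaken for binders. In that system, postponing both spin and wash until after anti-pVIII gives a low, steady baseline from 10^8 to 10^10 pfu/mL.

The same order is the place to start with fruit extract. Incubate 40 µL of beads (about 200 ng of protein) with 100 µL of supernatant overnight at 4°C. Add mouse anti-pVIII to the unwashed suspension at 1 µg/mL. After one hour at room temperature, centrifuge at 8,000 × g for 10 minutes, wash once in PBS, and stain with Alexa 488 anti-mouse at 3.75 µg/mL.

A different extract may behave differently, so confirm that phage without scFv read alike at 10^8, 10^9 and 10^10 pfu/mL. Then take clones with at least twice the averaged control fluorescence forward to titring, sequencing and sections.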